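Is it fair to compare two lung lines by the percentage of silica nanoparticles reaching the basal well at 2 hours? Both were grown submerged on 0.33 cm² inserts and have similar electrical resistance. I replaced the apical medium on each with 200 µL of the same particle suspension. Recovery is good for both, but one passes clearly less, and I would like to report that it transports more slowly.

The standard comparison is basal amount divided by applied dose, and it can mislead when air-exposed cultures build surface liquid of different depths. Deeper liquid dilutes particles and lengthens their route, which may imitate slow transport early on.

Your lines, however, both received 200 µL of one suspension over the same area, so concentration and liquid height already match. Go ahead and calculate 100 × basal mass / applied mass for each insert, compare the lines across independent experiments, and report slower passage over those 2 hours if the difference holds.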